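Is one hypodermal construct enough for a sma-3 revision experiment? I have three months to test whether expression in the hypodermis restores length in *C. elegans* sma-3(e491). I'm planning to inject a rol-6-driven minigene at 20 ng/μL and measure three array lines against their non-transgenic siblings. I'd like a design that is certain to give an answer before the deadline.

That construct alone can give a misleading negative. In e491 it can leave worms short, yet together with myo-2p::sma-3 and marg-1p::sma-3 it outperforms that pharyngeal pair and matches native-promoter length. A higher dose by itself won't help.

Start with elt-3p::gfp::sma-3 (pCS223), for which your 20 ng/μL is fine, and include native-promoter sma-3. Given the deadline, inject the pharyngeal pair with and without rol-6 now too. Score carriers and siblings at 96 and 120 hours after egg laying at 20°C.

Is this certain to work? No. The elt-3 construct is the best first try, but its rescue, typically about a fifth more length, is known in wk30, and you have a different allele. Results also differ from one lab to another. Check yours by driving one cassette from rol-6, elt-3 and the native promoter in a null mutant, with matched dose and marker and several healthy lines.

Fix the cassette or array if even the native version fails. Keep rol-6 if it rescues, switch if elt-3 works instead, and turn to the combination if neither does.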